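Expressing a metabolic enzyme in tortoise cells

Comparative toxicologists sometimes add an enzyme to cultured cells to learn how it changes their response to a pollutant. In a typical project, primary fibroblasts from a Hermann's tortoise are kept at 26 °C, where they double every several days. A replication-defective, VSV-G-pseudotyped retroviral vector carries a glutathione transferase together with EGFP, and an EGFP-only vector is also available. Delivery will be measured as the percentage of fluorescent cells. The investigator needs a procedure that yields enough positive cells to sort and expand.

The customary procedure is to add vector and return the plate to its normal incubator. At 26 °C this spares the cells any heat stress but gives poor delivery, possibly because the vector's enzymes work best at mammalian body temperature. The remedy is to warm the culture for the infection alone. Sea turtle fibroblasts tolerate this, and roughly a third can be expected to become positive. Support for that figure is limited, and a tortoise culture needs its own check.

Carry out the following steps at biosafety level 2.

1. Expand the cells at 26 °C in six-well plates until they cover about 40% of the surface.
2. Mix filtered EGFP supernatant 1:1 with complete medium, add polybrene to 4–8 µg/mL, and dispense 2 mL per well. These are conventional starting amounts.
3. On every plate, reserve vector-free wells with and without polybrene, so that chemical toxicity can be distinguished from heat damage.
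4. Place the cells at 37 °C in humidified 5% CO₂ for 12–20 hours, usually 16. On this first run, hold matching plates at 26 and 30 °C, with replicate wells and identical batch, dose and timing.
5. Remove the inoculum, supply 2 mL of fresh medium, and bring every plate back to 26 °C.
6. Measure fluorescence near day three and repeat between days five and seven to allow for slow division.
7. Select the temperature that leaves the most living, fluorescent, proliferating cells. Where full warming is harmful, use a briefer exposure or 30 °C.
8. Deliver the enzyme vector under that condition. Verify the product by protein or activity assay, and check morphology and karyotype against the original cells.

Should the yield disappoint, review the infection temperature before concentrating vector or adding polybrene. Tolerance of one warm night does not justify permanent culture at 37 °C, nor can it be assumed for amphibian or cold-adapted fish cells.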